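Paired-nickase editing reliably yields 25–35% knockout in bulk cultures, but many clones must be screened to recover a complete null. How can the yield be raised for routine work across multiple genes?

The most useful change is to enrich for strongly transfected cells before cloning. If 30% of alleles are disrupted independently, only about 9% of diploid cells and 3% of triploid cells will be null. In practice, edits cluster in the cells that received the most reagent, so enrichment pays off disproportionately. At 70% disruption, about half of diploid clones should be null.

Put both guides and the D10A nickase on one plasmid with a fluorescent or puromycin marker. Sort the brightest 10–20% at 48 hours, or select for two to three days starting the day after transfection, typically at 1–2 µg/ml as set by a kill curve. Allow about a week for editing and protein turnover. For surface proteins, staining and sorting negative cells at that point removes most of the screening.

Next, test three or four pairs per gene directly with the nickase you will use. Don't exclude guides on nuclease scores or spacer length alone, since one that cuts poorly, especially with a high-specificity Cas9, can work well with a strong nicking partner. Use outward-facing PAMs with nicks roughly 40–70 bp apart, in an early shared exon or a critical domain. Rank pairs by frameshift frequency or protein loss, because a dominant in-frame deletion can make a poor pair look good. A second transfection is worthwhile if the enriched pool remains below about 50%.

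Genotype around 24 clones from crude lysates of a duplicate plate, and expand and blot only those with no wild-type or in-frame allele. Keep two or three nulls, ideally from different pairs, and freeze the pool so that you can return to it.

For cells that tolerate plasmids poorly, electroporate nickase protein with synthetic guides. Where nickase specificity is unnecessary, Cas9 nuclease is simpler, with independent guides or rescue as the control. Check copy number and DepMap essentiality before starting each gene, since extra copies require more clones, and essential genes are better handled with CRISPRi or a degron.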